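Dear student,

A red pellet in a bacterial culture tube is supposed to mean that polysaccharide has bound Congo red. But the antibiotic gentamicin can also bring the dye down, probably by pairing with its opposite charge, and all the missing color gets credited to polysaccharide.

Fat cell researchers have similar trouble. Albumin from their isolation buffer lingers through washes and is assayed as though the cells had made it. In both cases, two sources feed one reading. Now to your project.

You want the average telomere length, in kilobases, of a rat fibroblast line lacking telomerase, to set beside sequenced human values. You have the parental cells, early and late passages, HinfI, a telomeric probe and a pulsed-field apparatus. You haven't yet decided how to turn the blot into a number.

Migration, too, has two sources, and assigning it all to one would inflate your answer. The repeats are your polysaccharide or cell protein, and the subtelomeric DNA attached to them is your gentamicin or albumin. In C57BL/6 mice, HinfI leaves roughly 10 kb of it, enough to make much shorter tracts look human-sized. For rats that is only a suspicion, so don't borrow the figure.

You can't omit this DNA as you would an additive, but you can estimate it. Quantify your digests fluorometrically and load equal amounts of parent and passages on one gel. Regress mean fragment length on total telomeric signal and extrapolate to zero signal. Check linearity and repeat on a second gel, remembering that repeats inside chromosomes can distort the fit. Then subtract the intercept before making any comparison with humans.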